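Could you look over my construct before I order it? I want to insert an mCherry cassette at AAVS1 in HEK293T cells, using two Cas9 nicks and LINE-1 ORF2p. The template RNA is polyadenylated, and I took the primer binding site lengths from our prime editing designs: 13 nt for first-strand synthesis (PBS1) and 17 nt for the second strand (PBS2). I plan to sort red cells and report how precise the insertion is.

Make both sites about 30 nt before ordering. ORF2p prefers poly(A) and extends mismatched primers, so the genomic flap can apparently prime on the tail despite a perfect PBS1. Your design could leave only half the PBS1 reads clean while PBS2 exceeds 95%, and the faulty cells would still be red. At 30 nt, roughly 80% is a reasonable hope at similar efficiency. Going to 50 nt can lower the yield.

Amplify each junction separately from independent transfections. Keep gel cuts and analysis windows wide enough for insertions of tens of bases and deletions of 40–80 bp. For each junction, report indel-free reads divided by all quality-passing reads.

Align the commonest errors to the whole RNA. Sequence from between PBS1 and the tail, often with an A/T run or a second PBS1, suggests tail priming and calls for a longer PBS1. Tally deletions separately, and try other guides if they persist.

These lengths have little testing across loci, so judge your design on its own accuracy and insertion rate. Recheck both ends after any change, and confirm the payload with spanning long reads.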